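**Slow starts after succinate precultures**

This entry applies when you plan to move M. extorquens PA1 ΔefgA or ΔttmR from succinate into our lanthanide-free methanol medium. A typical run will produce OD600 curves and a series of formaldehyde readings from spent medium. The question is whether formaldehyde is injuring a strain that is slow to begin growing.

1. Inoculate mutants and wild type together at an OD600 of 0.2, which provides enough cells to extract.
2. Collect cells as well as medium throughout the lag. Both mutants release excess formaldehyde after succinate, but that doesn't establish buildup. After formate, ΔttmR does so with a normal internal pool and no loss of viability.
3. Spin 5 mL at 16,000 × g and save the supernatant, so that each pool is assayed separately.
4. Bead-beat the pellet in a recorded volume of Tris-saline to free its contents, icing between rounds, and clear the debris.
5. Assay both fractions with Purpald against matched standards. Include a spiked lysate to reveal losses.
6. Convert to internal concentration with lysate concentration × resuspension volume ÷ total cell volume. Trapped medium adds signal, so estimate its contribution as residual volume × external concentration.
7. Count colonies at every time point, because cell death can lengthen an apparent lag.
8. Record probable toxicity when the pool exceeds wild type and counts decline. If both are normal, record excess release and pursue other causes.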